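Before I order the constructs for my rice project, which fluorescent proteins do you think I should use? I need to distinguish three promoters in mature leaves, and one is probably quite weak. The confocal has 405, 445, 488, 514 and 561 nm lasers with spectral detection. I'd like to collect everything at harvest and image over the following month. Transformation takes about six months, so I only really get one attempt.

I'd use mTurquoise2, mClover3 and tdTomato, which can all survive ClearSee in rice leaves. Avoid mNeonGreen, which can fade badly even with long fixation. Target all three to the nucleus. That concentrates weak signal and makes it easier to distinguish from autofluorescent walls.

1. Put tdTomato on the weak promoter, exciting at 561 nm and collecting about 570 to 620 nm. It is very bright, and this window avoids most chlorophyll emission.
2. Give the middle promoter mClover3, using 488 nm and 505 to 540 nm.
3. Use mTurquoise2 for the strongest, with 445 nm and 460 to 500 nm, because wall background is worst here.

mScarlet-I is an alternative if tdTomato's tandem repeat complicates cloning, but check that it survives clearing. Histone H2B fusions stay in the nucleus better than a simple localisation signal, although they persist after a promoter switches off.

At harvest, scrape the wet upper surface two or three times with a razor. Fix 5 mm pieces in fresh 4% formaldehyde in PBS with 0.1% Silwet L-77 for three hours under vacuum, releasing it five times initially, then every 15 minutes. mClover3 needs both the scraping and the full time, probably because fixative penetrates poorly. The others need only 1.5 hours unscraped. Wash, and store in ClearSee in the dark, changing it regularly. Mature leaves may need weeks to clear, so hand section some. Avoid alcohol fixatives, and scan the channels sequentially.

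Before transforming, check the constructs in rice protoplasts. Aim for at least ten independent lines, and keep untransformed and single colour controls for unmixing. Before harvest, compare live and month-old cleared pieces of one rice leaf in all three channels, since weak signal may still be lost.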